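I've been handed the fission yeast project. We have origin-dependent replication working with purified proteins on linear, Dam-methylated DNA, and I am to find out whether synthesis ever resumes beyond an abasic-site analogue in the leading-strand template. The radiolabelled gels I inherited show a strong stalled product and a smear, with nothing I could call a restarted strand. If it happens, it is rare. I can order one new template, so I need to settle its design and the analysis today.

A restriction site inside a single-stranded gap escapes cutting, so a daughter re-primed past the lesion can survive digestion. My first thought is to cut right beside the lesion to keep even short gaps. But lagging-strand daughters can also resist a cut about 20 nt downstream, and I would count them as restart. Re-priming gaps can exceed 85 nt, so I have room to cut farther out.

That guidance is qualitative and comes from budding yeast proteins, so I must calibrate it for mine.

1. I'll place unique sites for three different duplex-specific enzymes about 20, 50 and 85 nt downstream. This is the decision that matters most, since it lets me vary the window without rebuilding.

2. I'll leave 5 kb beyond the lesion, so daughters unwound without restart run ahead of full-length DNA.

3. After labelled replication, I'll cut near the origin, 3 kb before the lesion, to remove variation from scattered start sites.

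4. I'll electroelute full-length DNA from a native gel and digest aliquots with DpnI, to destroy unreplicated template, plus the nearest enzyme, the nearest two, or all three.

5. I'll run each on a native gel, then a denaturing second dimension. Within the resistant full-length band, re-primed daughters should give a 3 kb stalled strand and a restart strand of 5 kb minus the gap. With ligase omitted, Okazaki fragments of a few hundred nucleotides will expose contaminants.

6. I'll choose the shortest window that removes those fragments and keeps both long strands.

Could I just confirm restart by cutting far downstream? No, because lagging-strand daughters are duplex there too. Both long strands must instead disappear with undamaged template and without an essential firing factor, since replication-independent labelling also gives full-length signal.

My result will be a lower bound. If this primase restarts very close to the lesion, I could miss it altogether.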